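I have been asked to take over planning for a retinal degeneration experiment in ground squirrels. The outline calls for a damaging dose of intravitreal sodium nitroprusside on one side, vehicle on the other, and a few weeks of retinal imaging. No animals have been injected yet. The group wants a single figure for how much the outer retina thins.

A quick left-versus-right figure could understate the thinning or miss it entirely, because nitroprusside can damage the vehicle-injected eye too. Evidence for this is limited, so I will check it directly. I will randomize some squirrels to vehicle in both eyes and image everyone before dosing. From day 14 onward, each eye's loss is 1 − follow-up thickness/baseline thickness. My figure will be mean loss in drug-injected eyes minus mean loss in vehicle-only animals, counting each animal once. The treated animals' opposite eyes get the same comparison, as a second outcome.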